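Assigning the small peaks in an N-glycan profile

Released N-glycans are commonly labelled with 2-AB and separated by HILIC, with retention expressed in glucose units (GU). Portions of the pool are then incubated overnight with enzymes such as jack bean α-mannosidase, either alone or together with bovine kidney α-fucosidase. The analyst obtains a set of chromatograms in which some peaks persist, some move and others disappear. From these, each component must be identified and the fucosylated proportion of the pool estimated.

The customary approach credits each new disappearance to the enzyme just added, so a peak lost only when fucosidase joins mannosidase is scored as fucosylated. Its weakness is the assumption of purity. Bovine kidney fucosidase may contain up to about 0.2% β-N-acetylglucosaminidase. During a long incubation, this can apparently remove the terminal GlcNAc that shields a mannose arm. Mannosidase then reduces the glycan to Man1GlcNAc2, near 2.6 GU. Minor hybrid or truncated complex glycans may thus be counted as fucosylated.

A sound assignment begins with the enzyme certificates. Add the substrates of any listed side activities to the candidate structures.

Two checks then matter most. The first is to treat separate aliquots with glucosaminidase, mannosidase and fucosidase, alongside an undigested control. A peak that yields to glucosaminidase while wholly or partly resisting mannosidase bears terminal GlcNAc. Glycans with three, four or five mannoses and one such cap move from about 5.0, 5.7 and 6.7 GU to about 4.3, 5.2 and 6.2 GU, respectively. Core fucose is also worth about 0.5 GU, so the size of a shift cannot identify the departing sugar.

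The second check is mass spectrometry, because terminal GlcNAc and fucose can coexist. Fucose adds 146.06 Da and GlcNAc adds 203.08 Da. Fucose established by mass stands regardless of enzyme purity, and only then is its linkage worth considering.

The contaminant's role is inferred, and preparations vary. Test the lot on a non-fucosylated, GlcNAc-terminated standard, matching substrate amount, dose and time. If GlcNAc is lost, use recombinant fucosidase or a shorter incubation that still cleaves a fucosylated standard.

Meanwhile, report the peak as mannosidase-resistant and possibly GlcNAc-terminated, and omit it from the fucosylated total. Measure its abundance in the undigested profile, since mannosidase alone may remove a substantial part of it.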